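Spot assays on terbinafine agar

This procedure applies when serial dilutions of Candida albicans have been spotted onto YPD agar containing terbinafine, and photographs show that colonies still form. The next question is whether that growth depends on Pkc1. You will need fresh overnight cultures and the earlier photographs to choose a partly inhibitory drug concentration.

1. Use staurosporine as the inhibitor. Cercosporamide is more selective, but it can conceal Pkc1's contribution to terbinafine tolerance and is reported to protect hypersensitive mutants.
2. Titrate staurosporine alone in agar and take the highest dose that barely affects the spots, because broth doses may not transfer.
3. Spot matching dilutions onto solvent, inhibitor, terbinafine and combination plates. Photograph after 48 hours at 30°C. Judge each terbinafine plate against its terbinafine-free counterpart to allow for inhibitor toxicity.
4. Check compatibility at an inhibitory terbinafine dose, including a hypersensitive strain if possible. Stronger spots with inhibitor indicate interference and call for another inhibitor. The evidence behind step 1 is limited and needs checking on agar.
5. Repeat that check whenever the antifungal changes, since drugs acting on one pathway can behave differently with the same inhibitor.
6. Before accepting unchanged spots, confirm that the inhibitor enhances micafungin. This excludes an inactive stock but cannot replace step 4.
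7. Record sensitization as provisional until confirmed genetically, because staurosporine also blocks other kinases.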